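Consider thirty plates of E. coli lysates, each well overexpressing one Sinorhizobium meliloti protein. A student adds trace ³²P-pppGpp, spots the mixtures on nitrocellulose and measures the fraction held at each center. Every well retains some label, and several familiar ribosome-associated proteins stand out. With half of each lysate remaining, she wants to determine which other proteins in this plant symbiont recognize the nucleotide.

Each central spot collects probe bound to both host proteins and the overexpressed protein. With trace probe, fraction bound is approximately f = S/(1 + S), where S sums [protein]/Kd over all binders.

Host GTP-binding proteins contribute to S everywhere, compressing the increase a selective receptor produces. Overexpressed ones can also enlarge the plate's standard deviation. Both effects reduce that receptor's Z = (f − plate mean)/standard deviation, so following up only current outliers may miss it.

Adding GTP divides each shared site's term by 1 + [GTP]/Kd(GTP). Terms for tight GTP binders shrink sharply, while selective terms barely change. The receptor can now stand out, although real dual binders fade.

It follows that she should respot all thirty plates with 100 µM unlabeled GTP, score each plate and condition separately without added controls, and accept Z above 2.5 in either.

This explanation is plausible but has not been tested directly. She should check whether raw background and spread actually fall, then verify candidates by titrating purified protein.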